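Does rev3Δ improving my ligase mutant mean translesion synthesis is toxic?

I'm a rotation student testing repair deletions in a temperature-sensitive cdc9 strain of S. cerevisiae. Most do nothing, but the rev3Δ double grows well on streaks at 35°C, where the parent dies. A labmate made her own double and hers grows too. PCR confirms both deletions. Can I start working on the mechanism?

Blot for Cdc9 first, because your strains may simply have their ligase back. Ligase mutants accumulate mutations, and cells that stabilize the enzyme can outgrow their neighbors during ordinary handling. Your labmate's culture was open to the same takeover. Nobody has a good estimate of how often this happens, so check both.

Start wild type, the cdc9 parent and the two doubles you streaked at permissive temperature. Give them about three hours at 35°C, then probe for Cdc9 and a loading control. Make sure the parent's band has actually faded.

Strong bands in the doubles mean they can't show how cells manage without enough ligase. All you could report is better growth alongside restored Cdc9. To learn whether a suppressor or rev3Δ caused that, backcross, put REV3 back and sequence cdc9.

Faint bands are encouraging, although some suppressors leave abundance alone. In that case, pursue the mechanism once rev7Δ also rescues, growth follows rev3Δ through fresh tetrads, and a REV3 plasmid makes the cells heat-sensitive again.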